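Smad6 mRNA is injected into sea urchin embryos to reveal what BMP signalling does. At low doses, it lets ciliary band tissue expand on the dorsal side. Slightly higher doses also suppress Nodal signalling, probably through related machinery, and the tissue spreads all round, exaggerating BMP's role. In general, an inhibitor measures its target's contribution only while other routes to the outcome stay intact.

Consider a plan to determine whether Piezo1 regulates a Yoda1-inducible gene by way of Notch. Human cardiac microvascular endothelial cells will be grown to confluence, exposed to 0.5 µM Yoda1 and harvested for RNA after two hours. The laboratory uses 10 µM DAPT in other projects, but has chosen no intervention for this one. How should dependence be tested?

The test must cut one branch of a response while preserving the rest, or the losses will be pooled. Notch takes BMP's place, and the process to preserve is calcium entry. Unlike in the embryo, no shared machinery is known, but the available evidence, though limited, is that 10 µM DAPT reduces Yoda1-evoked entry by about 30%. A modest fall in the gene's induction could therefore be wrongly assigned to Notch.

DAPT should not be used alone. Test it alongside the ADAM10 inhibitor GI254023X at 5 µM, which suppresses Notch1 cleavage without a detectable calcium penalty. Run each, and vehicle, with and without Yoda1. Verify the cleavage block at 30 minutes, and record fura-2 responses in identically treated wells. Accept pathway dependence when the gene's induction falls under a treatment that preserves calcium entry.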